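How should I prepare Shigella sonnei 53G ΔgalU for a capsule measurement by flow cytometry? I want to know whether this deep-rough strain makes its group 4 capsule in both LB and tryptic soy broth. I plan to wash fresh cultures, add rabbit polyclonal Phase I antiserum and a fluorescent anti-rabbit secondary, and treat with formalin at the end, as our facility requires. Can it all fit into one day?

Allow two days, because the cells need fixing before you wash or stain them. Live cells of this strain give a weak, variable signal, and formalin added only at the end won't recover it. You could wrongly conclude that a medium doesn't support capsule production. Cells fixed at the outset bind your antiserum strongly and specifically, even though the capsule has free amino groups that you might expect formaldehyde to spoil.

Treat both cultures as follows.

1. Grow to OD600 0.5 and collect the cells.
2. Without washing, dilute them to 2 × 10^7 CFU/mL in 0.5% formalin in PBS.
3. Agitate overnight at room temperature. This is the incubation that makes the difference.
4. Wash, then incubate with Phase I antiserum at 1:5000 for one hour at 4°C. Keep an aliquot from each culture without antiserum as its secondary-only control.
5. Wash in PBS with 1% BSA, and add the fluorescent secondary for one hour on ice.
6. Wash again and post-fix in 4% formalin in PBS for 20 minutes on ice.
7. Run the samples and report mean fluorescence minus the mean of the matching secondary-only control.

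Take a polymer-negative strain through the same steps, where it should stay negative, and include a tube with an unrelated antiserum.

Why this works is unsettled. Formaldehyde may tether loose capsule that would otherwise come away during handling, or it may let antibody reach polymer in the periplasm. If you want to describe the extra signal as surface capsule, first show that your fixed cells exclude an antibody against a periplasmic protein, with permeabilized cells as the positive control.

Put both cultures into 0.5% formalin on the first afternoon, and stain the next morning.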